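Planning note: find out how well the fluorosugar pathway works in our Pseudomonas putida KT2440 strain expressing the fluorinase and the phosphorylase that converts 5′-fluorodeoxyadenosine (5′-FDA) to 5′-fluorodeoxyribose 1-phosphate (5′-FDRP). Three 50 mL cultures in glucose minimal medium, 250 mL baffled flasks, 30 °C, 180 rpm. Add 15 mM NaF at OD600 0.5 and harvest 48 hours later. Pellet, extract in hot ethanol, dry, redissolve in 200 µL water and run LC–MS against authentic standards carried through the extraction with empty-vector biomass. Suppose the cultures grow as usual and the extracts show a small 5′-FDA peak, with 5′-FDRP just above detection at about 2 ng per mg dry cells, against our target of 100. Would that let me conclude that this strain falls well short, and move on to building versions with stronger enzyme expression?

A fiftyfold gap needs a large explanation, so I'd start with whether the analysis could create it. Hot ethanol and drying might degrade a sugar 1-phosphate, and medium salts could suppress its signal, but your standards go through the same extraction with biomass, which should account for both. Imprecision near detection won't turn 2 into 100. Fluoride also inhibits enolase and ties up magnesium, but normal growth argues against serious poisoning.

Pelleting does more than collect the cells, though. It discards everything they have released, and your standards don't cover that. Assuming typical values of 1 mg dry cells per mL and 2 µL of cell water per mg, you are extracting only 0.2% of the culture volume. Charged 5′-FDRP should mostly stay inside intact cells, but 5′-FDA is a neutral nucleoside that could leave, as could fluorodeoxyribose formed by dephosphorylation. A small intracellular pool is therefore compatible with substantial production.

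The 48-hour wait adds to that risk. A glucose batch culture will probably have spent much of it starved, with time to release or metabolise the product. None of this shows that the missing material exists, but if escape or turnover is the limit, stronger expression may be the wrong repair.

You can be fairly confident that the cells hold far less 5′-FDRP than your target at 48 hours, but you can't yet say that the pathway makes too little. Before building strains, I'd keep the spent medium from these cultures and assay it for 5′-FDA, 5′-FDRP and the free fluorosugar, against standards in empty-vector spent medium, expressing the totals per mg of cells. I'd also take one pellet and medium sample as growth ends. If the totals remain far below target at both times, go ahead with stronger expression.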